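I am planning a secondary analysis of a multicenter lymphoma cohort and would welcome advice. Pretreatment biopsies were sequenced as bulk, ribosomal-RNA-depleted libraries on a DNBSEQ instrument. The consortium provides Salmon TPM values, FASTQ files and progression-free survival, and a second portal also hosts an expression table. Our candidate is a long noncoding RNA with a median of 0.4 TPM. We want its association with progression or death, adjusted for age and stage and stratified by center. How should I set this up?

Build the analysis around two quantifications of those biopsies. Whatever the sequencer, a transcript at 0.4 TPM usually rests on few reads, and decisions about gene boundaries and ambiguous reads may rival the real differences between patients. Correlations between pipelines can fall to around 0.4, enough to alter a survival conclusion in either direction. A different logarithm cannot fix that, because it preserves patient order.

1. Check where the second portal got its table. If it simply redistributes the Salmon output, make your own alternative from the FASTQ files, for instance with STAR and featureCounts, and normalize it.
2. Put in writing which source is primary before you examine progression.
3. Pair the records by patient and, where possible, by library. Retain only people with both measurements and complete model variables. Apply log2(value + 1) only to values that are not yet logged.
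4. Obtain Spearman and Pearson coefficients and the percentage classified alike by a median split. Unrelated measurements would score about 50%. Weak agreement means that one table cannot stand in for the other.
5. Rescale each source in the retained patients with z = (x − mean)/SD, since a log unit need not mean the same thing in both.
6. Fit two Cox models containing continuous z, age and stage, both stratified by center. Should stage fail the proportional hazards check, stratify on it in both.
7. Tabulate the two hazard ratios, confidence intervals and agreement measures, with software and annotation releases.

When direction and magnitude are close, you can claim robustness to these pipelines. When conclusions differ, lead with the primary estimate and state that it is sensitive to processing. Do not promote whichever reaches significance, and do not treat one significant result as proof that the estimates differ.

Direct evidence for this problem is sparse and comes from other cancers, so step 4 is your own test. The exercise will not tell you which pipeline is right, and replication still needs a separate cohort.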